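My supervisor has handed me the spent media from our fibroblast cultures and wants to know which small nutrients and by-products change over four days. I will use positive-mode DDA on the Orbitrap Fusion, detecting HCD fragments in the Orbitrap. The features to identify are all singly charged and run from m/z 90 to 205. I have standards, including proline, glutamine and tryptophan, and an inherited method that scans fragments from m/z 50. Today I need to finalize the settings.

The first mass deserves a moment's thought on this instrument. Orbitrap-detected HCD fragments above about five times that setting can come through poorly on a Fusion. A start of 50 then damages spectra of precursors beyond roughly 250, and a broad method would do better near 85, with the smallest fragments gathered separately.

My largest precursor, though, is 205. Five times 50 is 250, and my singly charged ions will give fragments lighter than themselves. Everything fits, so the inherited setting stays. Raising it to 85 would remove proline's fragment at 70, valine's at 72 and glutamine's at 84, all of which I need.

The rest is ordinary method setup.

First, I will confirm that the first mass is fixed at 50, so that every precursor gets the same coverage of small fragments.

Second, I will inject proline, glutamine and tryptophan as my light, middle and heavy standards, using stepped normalized collision energies of 10, 30 and 50%.

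Third, I will look at how much precursor survives. Around 15–45% of the base peak usually means an informative spectrum. If it dominates, I will raise the energy, and if it vanishes along with the larger fragments, I will lower it. At these masses I can read a missing precursor as fragmentation in the usual way.

Fourth, I will plot each spectrum head-to-tail against its reference, using only the range both cover. Tryptophan gets its own look as the heaviest. The fivefold figure is approximate and labs do not all agree on it, so seeing tryptophan's expected upper fragments is my check that the range is adequate on our machine.

Finally, I will run the blanks, fresh medium and spent samples with this single method and search the library. There is no reason to schedule a second injection at a higher start.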